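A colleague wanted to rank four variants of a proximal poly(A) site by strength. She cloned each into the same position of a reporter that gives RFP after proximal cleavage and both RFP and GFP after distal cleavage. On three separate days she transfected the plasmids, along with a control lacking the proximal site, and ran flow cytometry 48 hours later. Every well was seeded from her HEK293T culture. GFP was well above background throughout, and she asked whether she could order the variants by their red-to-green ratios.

A reporter's ratio reflects both the poly(A) site and the setting in which it is transcribed, because cleavage is coupled to transcription. This becomes a concern when cell lines are compared. A transiently transfected plasmid can make lines look alike even though their endogenous genes use sites differently, and integrating the reporter with piggyBac can recover the difference.

Her wells, however, all contain HEK293T cells. Only the site changes, so there is no difference between lines to be hidden. Transient transfection is adequate for ranking sites within one line, and she can analyse the data she has.

She should gate on RFP-positive cells, take the median log2(RFP/GFP) for each well, and subtract the value for that day's control. The variant with the highest corrected value has the most proximal usage and is the strongest. The three days serve as replicates, and variants separated by less than the day-to-day scatter should be left unranked relative to each other. The result can be reported as the order of site strengths in HEK293T cells.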